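What does a green cell prove after gene repair? If the green reporter runs from a separate promoter, it proves that the donor DNA is there. The therapeutic protein may be nearly absent, possibly because the added promoter interferes with the native one.

And what does a properly assembled degradation complex prove? With a subtly altered cullin scaffold, the pieces still join but the target protein persists, probably owing partly to poor capture. Both tests establish presence, when success demands something more.

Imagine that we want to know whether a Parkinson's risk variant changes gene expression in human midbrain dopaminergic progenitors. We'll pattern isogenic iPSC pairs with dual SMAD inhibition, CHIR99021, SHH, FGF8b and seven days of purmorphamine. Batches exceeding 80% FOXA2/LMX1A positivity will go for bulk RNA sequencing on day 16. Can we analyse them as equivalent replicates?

Our entry criterion is met before the cells finish acquiring their identity, so samples can pass it equally and differ in everything that follows. FOXA2 and LMX1A are the green light and the assembled complex. The unmeasured outcome is EN1 co-expression. We could overrate every batch, or mistake uneven patterning for the variant's effect within midbrain cells.

The schedule gives us specific grounds for concern. Early purmorphamine withdrawal can leave EN1 low, whereas continuing it can raise that fraction substantially, by an unknown route, with FOXA2, LMX1A and OTX2 percentages unmoved.

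Before booking the sequencer, compare seven days with 2 µM purmorphamine on days 1–16, in at least three otherwise matched differentiations. Pick by EN1/LMX1A double-positive counts, with FOXA2 and OTX2 maintained. Apply that one schedule to both genotypes, and record the double-positive fraction of every batch before treating them as equivalent.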